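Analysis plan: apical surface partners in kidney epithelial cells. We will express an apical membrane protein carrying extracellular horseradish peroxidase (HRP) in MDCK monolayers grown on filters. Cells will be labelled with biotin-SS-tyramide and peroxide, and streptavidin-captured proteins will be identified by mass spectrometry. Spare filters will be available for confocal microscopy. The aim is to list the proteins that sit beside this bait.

Most people would use 500 µM substrate for one minute and trust blank controls. In Drosophila follicle cells, that recipe mainly labels basement membrane, micrometres from an apical bait, and less substrate or time corrects it. Whether MDCK cells behave likewise needs checking.

We will compare 500, 50 and 10 µM for one minute, plus 500 µM for 15 seconds, with no-enzyme and no-substrate controls. Bait and biotin will be co-stained and imaged at full depth without saturation. Mass spectrometry will use a condition with blank controls and most biotin at the bait.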